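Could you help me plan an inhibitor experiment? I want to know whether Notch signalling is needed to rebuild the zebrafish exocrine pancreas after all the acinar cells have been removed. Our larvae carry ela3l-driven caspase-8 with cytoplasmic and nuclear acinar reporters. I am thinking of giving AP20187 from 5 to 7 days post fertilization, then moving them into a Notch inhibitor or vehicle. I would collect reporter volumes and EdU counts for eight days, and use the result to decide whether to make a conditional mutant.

The tissue left at the start of your recovery curve depends on when you ablate. Treatment on days 5–7 spares about a twentieth of the acinar tissue, and proliferation resumes quickly. Treatment on days 7–9 spares virtually none. On your schedule, an inhibitor effect might only reflect slower division of survivors, while growth from survivors could hide a real requirement in progenitors. Either could mislead you about the mutant.

1. Add 5 µM AP20187 on day 7 and wash it out on day 9. This is the change that matters most. Keep siblings in vehicle over the same period.

2. At washout, divide both the ablated and the unablated larvae between inhibitor and vehicle. The unablated pair shows what the inhibitor does to ordinary growth.

3. Sample all four groups 0, 2, 4, 6 and 8 days after washout, giving EdU for the 48 hours before each collection.

4. Report the depth of ablation from the samples at two and four days, because tissue is still clearing at washout. Use the groups without inhibitor, dividing ablated reporter volume by that of age-matched unablated siblings. Count with your nuclear reporter, since debris and clumped protein can imitate cells.

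5. Concentrate the inhibitor comparison on six and eight days after washout. Very few acinar cells proliferate before about six days even without an inhibitor, so low early counts are expected. Express each ablated group's volume relative to its own unablated control. Uninhibited larvae should reach about a quarter of normal by eight days.

6. Make your decision from those late samples. If a dose that blocks Notch leaves recovery intact, give the mutant low priority. If it reduces recovery beyond its effect on normal growth, make the mutant, and include lineage tracing to identify which cells supply the new tissue.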